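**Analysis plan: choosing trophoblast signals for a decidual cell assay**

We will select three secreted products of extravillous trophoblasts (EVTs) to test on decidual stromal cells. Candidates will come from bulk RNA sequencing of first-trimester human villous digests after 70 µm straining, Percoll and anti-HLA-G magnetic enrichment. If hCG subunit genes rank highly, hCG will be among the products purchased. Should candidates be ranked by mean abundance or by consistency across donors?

Either ranking could select a product of the wrong cell. CGB-rich syncytiotrophoblast fragments can persist through this enrichment, and recurring carryover would make their transcripts both abundant and consistent. We will therefore establish the source before ranking.

Before lysis, we will score about 600 objects in a Hoechst-stained aliquot, counting multinucleated fragments separately from clumps. A zero count places fragments below about 0.5%, though very abundant syncytial transcripts will still be interpreted cautiously.

Where fragments occur, we will pick smaller mononucleated cells by pipette under a microscope and verify high HLA-G and MMP2. We will compare CGB and leading candidates between these cells and whole eluate by qPCR. CSH1 or PSG expression alone will not disqualify a sample, since EVTs can express them.

If fragments affect the readout, we will separate by size. Picking is unproven at bulk scale, so for heavy carryover we will try a roughly 20 µm strainer and recount for removal and EVT loss.

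We will then rank by consistency across donors, purchasing hCG only if verified EVTs support its place.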